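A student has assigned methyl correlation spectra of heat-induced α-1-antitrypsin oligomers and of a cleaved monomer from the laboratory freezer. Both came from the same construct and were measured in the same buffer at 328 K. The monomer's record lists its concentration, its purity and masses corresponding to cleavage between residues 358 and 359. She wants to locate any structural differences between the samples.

An observed shift difference sums the effect of polymerisation and any effect of an incomplete strand in the reference. The latter arises when Glu-C cuts at P5–P4, leaving sheet A four residues short, and calls for a new reference made with chymotrypsin. Here, however, the 358–359 bond is P1–P1′, so the strand is complete and that contribution is zero. She should use her existing spectra, calculate Δδ = √[ΔδH² + (ΔδC/4)²] for each methyl, and map the values onto the structure as usual.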